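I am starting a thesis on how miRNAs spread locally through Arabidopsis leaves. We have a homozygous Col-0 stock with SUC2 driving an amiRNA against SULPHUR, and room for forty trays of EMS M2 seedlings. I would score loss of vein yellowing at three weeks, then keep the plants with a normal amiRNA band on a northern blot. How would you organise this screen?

Change the promoter before treating any seed. Your vein yellowing partly reflects primary plasmodesmata and phloem delivery, so it can persist despite poor local spread. Put the amiRNA under epidermal ATML1, which makes bleaching depend on secondary plasmodesmata leading into the mesophyll. Mutagenise a pale but fertile line and collect seedlings whose blades are somewhat greener, favouring those that still silence SULPHUR in the epidermis.

Also relax your northern filter, because movement mutants can have weaker bands. Divide mesophyll amiRNA by epidermal amiRNA, and retain candidates that fall below the parent.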